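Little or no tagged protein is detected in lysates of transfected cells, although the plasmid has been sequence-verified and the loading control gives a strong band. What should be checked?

Check transfection efficiency first, using a GFP plasmid in parallel, and blot a known positive carrying the same tag.

- If few cells fluoresce, use healthy cells at 70 to 80% confluence, fresh endotoxin-free DNA and a reagent titration.
- If the positive control is blank, replace the antibody and check transfer at your protein's size.
- If both work, lyse cells directly in SDS buffer and load without spinning, since membrane-bound or insoluble protein can be lost in the debris pellet while the loading control stays soluble. Test the medium if it could be secreted. Avoid boiling multipass membrane proteins.
- If it is unstable or toxic, compare 24 and 48 hour harvests, and try 10 µM MG132 for 4 to 6 hours.

Also confirm the promoter suits your cells and the tag is in frame, with a Kozak sequence and no intervening stop. Failing that, move the tag to the other end.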